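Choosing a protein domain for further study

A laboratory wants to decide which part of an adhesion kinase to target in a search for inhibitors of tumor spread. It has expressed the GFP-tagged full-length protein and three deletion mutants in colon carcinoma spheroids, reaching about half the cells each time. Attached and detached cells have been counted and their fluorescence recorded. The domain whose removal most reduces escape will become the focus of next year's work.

Such counts arise from two intermingled populations that share contacts, matrix and medium. A construct may therefore release mostly nonfluorescent cells. Scored against those neighbors, an active protein can appear to suppress escape, while an inactive mutant appears neutral. The ranking can invert, and the laboratory would discard the domain it needs.

The decision requires separate GFP-only spheroids, matched in size and transfection rate. For every construct and independent transfection, calculate the fraction detached among all cells, green cells and nongreen cells. From each, subtract the fraction for the same class in the GFP-only spheroids.

Rank the constructs by the all-cell difference. Provided the full-length protein raises detachment, the best candidate is the domain whose deletion reproducibly brings that difference nearest zero at comparable expression. The other two differences show which cells respond, and thus which cells the inhibitor assay must count.

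Effects on neighbors remain weakly documented, and nongreen cells may have shed their plasmid. Before building a project on one, mix marked, never-transfected cells with test or control transfectants and compare their escape.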